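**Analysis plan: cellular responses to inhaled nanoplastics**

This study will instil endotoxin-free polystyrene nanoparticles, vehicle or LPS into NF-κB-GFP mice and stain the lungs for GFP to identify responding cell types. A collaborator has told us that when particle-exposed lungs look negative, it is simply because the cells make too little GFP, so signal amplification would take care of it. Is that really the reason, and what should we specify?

That explanation is possible but unsettled, as the cells might instead respond through another pathway. Amplification therefore cannot be assumed to help. Carbon nanoparticles can leave staining blank at an inflammatory dose despite good LPS controls, so as a precaution we will exclude no unstained population after polystyrene.

We will isolate type II cells and macrophages and quantify Cxcl1, Cxcl5, Tnf and Il1b by qPCR, normalised to Actb and Hprt. Negative calls will require a working positive control. Populations with induction over their matched vehicle samples will be classified as responders, regardless of staining.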